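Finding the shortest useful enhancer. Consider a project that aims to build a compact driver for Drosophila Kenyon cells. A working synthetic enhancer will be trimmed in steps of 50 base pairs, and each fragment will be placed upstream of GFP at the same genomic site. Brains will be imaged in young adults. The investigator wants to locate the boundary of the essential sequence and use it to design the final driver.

The customary analysis places the boundary at the first deletion that abolishes GFP, which assumes without checking that the dark line has normal Kenyon cells. Lines carrying synthetic Kenyon cell enhancers can lack both GFP and the cell marker Dachshund, even when matched lines work. A fragment in such a line may still be functional.

Every dark fragment therefore needs a marker stain, especially the one that defines the boundary. Its brains are stained for GFP, Dachshund, nuclei and Fas2 together with those of the full-length line and the landing-site stock. The clusters are imaged through their entire depth. Dachshund in other neurons serves as an internal control, and its absence calls for a repeat stain.

A deletion supports a boundary when the Kenyon cells look normal and GFP is undetectable. When their region specifically lacks both signals, the fragment is recorded as inconclusive, and an outcrossed or independent transformant might settle its status. In that event, the investigator should leave the boundary unassigned and build the driver from the shortest fragment with confirmed activity.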